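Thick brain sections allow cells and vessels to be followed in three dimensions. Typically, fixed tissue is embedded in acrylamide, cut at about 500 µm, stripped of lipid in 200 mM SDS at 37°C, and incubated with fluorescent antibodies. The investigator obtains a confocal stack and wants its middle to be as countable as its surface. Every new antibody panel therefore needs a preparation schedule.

Removing more lipid does not guarantee deeper labeling. Under these conditions, one to two days usually works best, and staining depth is already declining on the third day. The likely cause is epitope damage, which neither transparency nor a bright surface rules out. Set the duration for each antibody as follows.

1. Give matched sections from three animals one, two or three days in SDS, then wash them for a day.
2. Limit staining to 18–24 hours so that poor penetration shows, and acquire complete stacks with the same settings.
3. Mask the labeled structures in every plane and calculate corrected signal as mean intensity inside the mask minus mean intensity outside.
4. Favor the duration with the greatest half-maximum depth, but reject dim, flat profiles. Losing binding sites can let antibody travel farther while labeling less.
5. Confirm that the full staining protocol reaches the center. Stain targets separately if their needs conflict.

Findings vary across laboratories, so check this window in your own material, especially with other organs, thicker blocks or different clearing chemistry.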